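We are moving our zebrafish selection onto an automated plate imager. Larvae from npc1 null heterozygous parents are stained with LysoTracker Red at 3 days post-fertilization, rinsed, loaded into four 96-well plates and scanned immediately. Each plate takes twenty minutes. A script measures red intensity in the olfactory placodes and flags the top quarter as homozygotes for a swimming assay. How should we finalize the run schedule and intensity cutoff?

Build a two-hour washout into the schedule before choosing any cutoff. Freshly stained siblings are nearly as fluorescent as mutants, so even a precise camera will rank many of them in the top quarter. In clean water, sibling placodes fade while mutant placodes stay bright for several hours.

Start four batches twenty minutes apart, each with known wild types handled alongside. Give each batch one hour in 1 µM LysoTracker Red in darkness, three rinses, and then **two hours in dye-free egg water** at 28.5°C, protected from light. Anesthetize with 0.16 mg/ml tricaine and scan at a fixed exposure. If the controls still glow, replace the water and postpone that scan.

Flag larvae that remain well above the faded controls. Do not force the script to select 25%, because that would conceal poor separation.

This approach has had little validation, so calibrate it on your imager. Scan a pilot plate after one, two and three hours, then genotype it. Choose the time and cutoff by purity (mutants flagged divided by all flagged) and recovery (mutants flagged divided by all mutants).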